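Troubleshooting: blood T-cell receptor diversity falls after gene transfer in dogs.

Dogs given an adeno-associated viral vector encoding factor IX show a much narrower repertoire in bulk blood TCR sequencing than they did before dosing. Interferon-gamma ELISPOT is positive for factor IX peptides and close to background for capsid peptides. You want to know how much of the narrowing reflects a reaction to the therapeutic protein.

Every sequenced dog received particles and transgene together. A vector preparation alone can cut diversity as much as one encoding antigen, and capsid ELISPOT misses other ingredients and other cytokines. Evidence comes from limited mouse lentiviral work, so check your system. Sequence dogs before and after empty vector matched for production, dose, route and schedule. At equal depth, calculate D = exp(−Σ p ln p) from clonotype frequencies p, and compare log10(D_after/D_before) between groups. Credit factor IX only with the excess. Also compare clones above 1% and V/J usage, which may discriminate better.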